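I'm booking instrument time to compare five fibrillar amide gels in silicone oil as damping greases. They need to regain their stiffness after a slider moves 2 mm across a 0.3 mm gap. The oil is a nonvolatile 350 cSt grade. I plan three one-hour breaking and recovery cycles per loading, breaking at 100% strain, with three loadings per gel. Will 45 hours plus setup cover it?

Evaporation is the usual objection to long runs, but your oil rules that out. What your total does assume is that one level of damage can represent every level. Networks pushed a little past yielding probably survive in large part and reconnect, so their recovery need not predict what happens once the strands are badly broken.

Your slider imposes nearly 700% strain, about seven times what the fibres would meet in the test. All three loadings could agree on excellent healing for a grease that stays soft and leaks out in service.

I would book at least 110 hours plus setup. These gels can show G″ above G′ at 100% and heal almost completely, yet scarcely recover from several hundred percent, so the schedule has to reach 700%. Allow about four hours per gel for a staircase from 100% to 700% in increments of 100%, with 3 minutes of strain and 30 of recovery, always dividing by the starting G′. Because a staircase mixes amplitude with accumulated damage, keep your 45 hours at 100% and add 45 on fresh loadings at 700%, identically timed. Reserve extra time for an intermediate strain wherever recovery falls to about half.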